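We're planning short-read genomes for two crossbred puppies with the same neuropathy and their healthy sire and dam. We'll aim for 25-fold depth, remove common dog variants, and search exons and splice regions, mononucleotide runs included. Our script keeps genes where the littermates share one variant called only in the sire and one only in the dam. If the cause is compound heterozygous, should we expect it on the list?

Your script makes one test result decisive, with no second examination. Rules drawn from typical cases tend to fail on a particular atypical group. Veterinary laboratories meet this when they recognise a Campylobacter subspecies by its failure to grow on 1% glycine: some true members grow anyway and are misnamed.

Your atypical group would be variants that are hard to call in a parent. In human families, misses cluster around repeats, and one is enough to remove the gene. I suspect the same in dogs, so expect a list that favours easy sequence and could omit the cause.

To check, count well-supported variants shared by the puppies but called in neither parent, inside and outside repeats. Make your candidate list from all genes where the puppies share two or more rare heterozygous variants, bringing in sire and dam afterward for ranking and phase. Look at their reads wherever a variant has no assigned origin, even if they're confidently called homozygous reference. If either shows reads like the puppies', keep the variant and Sanger sequence all four dogs.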